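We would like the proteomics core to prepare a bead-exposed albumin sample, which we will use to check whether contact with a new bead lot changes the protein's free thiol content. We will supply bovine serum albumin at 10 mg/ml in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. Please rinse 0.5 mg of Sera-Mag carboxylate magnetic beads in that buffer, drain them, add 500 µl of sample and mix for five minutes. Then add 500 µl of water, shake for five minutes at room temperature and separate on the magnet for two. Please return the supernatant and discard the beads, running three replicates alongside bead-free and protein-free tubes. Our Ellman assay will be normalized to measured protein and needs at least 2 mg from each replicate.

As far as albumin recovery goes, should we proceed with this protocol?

Each replicate starts with 5 mg of albumin and needs to return 2 mg, so more than 3 mg would have to disappear for the preparation to fail. With only 0.5 mg of beads, that is six times their own mass. Ordinary surface adsorption should remove only a small fraction of that amount.

I do pause over the bead type, because these carboxylate beads are used to capture protein in SP3 cleanup, where aggregation lets them collect much more than a surface layer. Discarding them would then mean discarding the sample. That capture depends on a high concentration of organic solvent or another precipitating condition, however, and this protocol adds water. The result is about 5 mg/ml albumin in 125 mM MES with 0.5% of each detergent, in which I expect it to stay soluble.

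MES at pH 6 is also a familiar buffer for coupling proteins to these beads, but there is no carbodiimide to activate the carboxyl groups, so covalent attachment should not occur. Albumin is above its isoelectric point, and bound SDS makes it more negative still, which discourages binding to the negatively charged surface. Triton should further reduce hydrophobic sticking. Some liquid will remain with the beads or in foam, but recovering even 800 µl should provide about 4 mg.

The detergents could affect the later measurements. SDS can change the accessibility of albumin's free cysteine, and peroxides in Triton can oxidize it, but the bead-free tubes receive the same exposure, and neither effect should remove protein from solution. Triton also absorbs at 280 nm, and both detergents disturb a standard Bradford assay, so those methods could misreport the amount returned. That would be a measurement error, and the protein-free and bead-free tubes already provide a blank and a reference of known concentration in the same buffer.

I am confident that each supernatant will contain comfortably more than 2 mg, probably close to the full 5 mg. As far as albumin recovery goes, I would proceed with the protocol as written.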